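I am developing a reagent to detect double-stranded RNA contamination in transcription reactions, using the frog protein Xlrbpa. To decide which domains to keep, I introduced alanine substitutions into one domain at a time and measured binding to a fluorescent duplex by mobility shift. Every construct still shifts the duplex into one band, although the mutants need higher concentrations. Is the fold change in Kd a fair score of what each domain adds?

It is fair only if the constructs put the same number of protein molecules on the duplex, and counting bands cannot establish that. In the related protein TRBP, knocking out one binding domain can make the complex larger even as affinity drops. Multimerization is the likely explanation, though the mechanism is unsettled and your protein may behave differently.

Compare all constructs on one gel, with wild type at both ends of the titration, and look for unexpectedly slow mutant bands. Then do the more telling experiment. Load protein-RNA mixtures onto a size-exclusion column at protein concentrations below, near and above each binding midpoint, in your assay buffer. Find the protein by immunoblot, and run each component by itself for reference. If apparent mass keeps increasing, suspect multimers. Light scattering can help with uncertain compositions.

Where stoichiometries agree, score the domain as ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Where they disagree, keep the Kd as an apparent value beside its size, since assembly could bias it either way. Measure verified monomeric truncations before discarding any domain.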